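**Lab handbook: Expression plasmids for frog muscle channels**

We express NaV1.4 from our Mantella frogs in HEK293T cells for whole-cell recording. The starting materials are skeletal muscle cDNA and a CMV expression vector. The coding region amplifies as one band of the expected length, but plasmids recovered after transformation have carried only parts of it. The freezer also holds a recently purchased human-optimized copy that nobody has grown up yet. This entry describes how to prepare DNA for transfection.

Do not count on the purchased copy. Sodium channel genes that rearrange in E. coli can remain unstable after ordinary optimization. Step 3 matters most.

1. **Sequence the cDNA PCR products directly.** A reference that has never passed through bacteria cannot contain their deletions.
2. **Screen extra colonies of the purchased copy at 30 °C in a strain for unstable DNA.** This is cheap but may not suffice, so prepare the redesign meanwhile. Order it if independent clones keep rearranging.
3. **Give each amino acid the synonymous codon most different from the native codon.** Settle ties by moving away from any failed version. Broad change may disrupt troublesome features without your having to locate them, whereas an expression optimizer may preserve them.
4. **Remove new repeats, promoter-like motifs, extreme GC content and rare-codon runs.** Recoding can create problems of its own.
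5. **Calculate identity to the native gene as matching bases divided by coding length.** Take the lowest practical value, because no safe cutoff is known.
6. **Translate the design and compare it with the native protein.** Every residue must match for the recordings to represent the frog channel.
7. **Order with automatic optimization turned off.** Otherwise, the supplier may undo your changes.
8. **Regrow the plasmid, and digest and fully sequence every transfection prep.** Cells with deletions may overtake a culture that began with a correct clone.
9. **Record alongside mock-transfected cells.** Intact frog constructs can give currents several times smaller than human NaV1.4, so low amplitude is not proof of damage.

This procedure rests on limited, qualitative experience with poison frog genes in one vector, and the mechanism is unproven. Step 8 is your own test of it. Skip recoding for genes that already propagate well, and do not use it to study native codon usage or RNA regulation.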